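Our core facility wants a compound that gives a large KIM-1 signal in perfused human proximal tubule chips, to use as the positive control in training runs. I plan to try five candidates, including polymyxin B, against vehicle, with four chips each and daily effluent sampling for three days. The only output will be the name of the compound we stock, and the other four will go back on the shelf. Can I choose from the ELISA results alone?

A hasty report might call the weak responders nontoxic, which would be unjustified because some compounds kill tubule cells without clearly raising KIM-1. When a flat result is meant to support a claim of no injury, it needs cell counts and confirmed exposure behind it.

Your only output, however, is the name of a compound that gives a strong signal. A candidate that kills cells while leaving KIM-1 flat would be a poor control, and so would one that does nothing. Telling those two apart cannot change what you stock, so the ELISA is sufficient.

Run the candidates and vehicle at the same flow rate and collection times, using 1 μM for polymyxin B. Keep samples within the standard curve, diluting where necessary. Calculate each chip's signal relative to the vehicle mean for that day, and treat the four chips as the replicates. Look for a rise that appears in every chip at a time that suits your training schedule. Stock the compound with the strongest consistent response.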